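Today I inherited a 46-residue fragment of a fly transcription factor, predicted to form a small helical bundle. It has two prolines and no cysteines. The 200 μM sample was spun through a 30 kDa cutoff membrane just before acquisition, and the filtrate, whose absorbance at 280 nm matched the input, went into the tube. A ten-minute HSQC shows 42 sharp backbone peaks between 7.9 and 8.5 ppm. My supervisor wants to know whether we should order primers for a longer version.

The protein went through a 30 kDa membrane without loss, which tells me that it is not sitting in large particles. Clustered peaks would mislead me if folded molecules had clumped enough to make their cores invisible, and then I would dilute and add CHAPS before deciding. Anything that passes this filter freely should tumble fast enough to show its core. The count agrees, since 46 − 2 − 1 gives 43 and I have 42. I'll report the fragment as disordered in this buffer.

Now I can troubleshoot in the normal order. I'll verify the intact mass to exclude clipping, then check whether this family needs a cofactor or partner to fold. There are no disulfides to scramble. Next I'll lay our endpoints over the predicted structure of the full protein to see whether we cut a helix short or left one out.

I'll recommend ordering primers that extend either end and both together. Each product gets an HSQC under today's conditions, and I'll look for a nearly complete set with wider dispersion.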